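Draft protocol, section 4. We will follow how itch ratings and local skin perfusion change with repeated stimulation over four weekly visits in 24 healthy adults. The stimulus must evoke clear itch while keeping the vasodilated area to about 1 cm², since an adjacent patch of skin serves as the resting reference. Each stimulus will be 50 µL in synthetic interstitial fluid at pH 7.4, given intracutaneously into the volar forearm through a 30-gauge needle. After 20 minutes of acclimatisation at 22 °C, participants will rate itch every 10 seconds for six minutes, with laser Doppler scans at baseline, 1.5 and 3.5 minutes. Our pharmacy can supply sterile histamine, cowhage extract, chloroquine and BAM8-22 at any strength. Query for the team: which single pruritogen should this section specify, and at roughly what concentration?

Histamine is the usual choice because it itches reliably, but it excites the widely branching fibres that drive the axon reflex flare. That flare typically spreads over several square centimetres and would threaten our reference patch. Dilution shrinks it but weakens the itch as well, so we cannot count on a useful window.

Cowhage is known for itch with little flare, but that reputation belongs to spicules, which place tiny amounts of protease near the epidermal nerve endings. An injected extract may behave differently, and its activity would be hard to hold constant over four visits. Chloroquine is a standard injected pruritogen in mice, but it is a weak agonist at the corresponding human receptor, and human chloroquine itch mainly follows systemic dosing in susceptible people.

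BAM8-22 activates human MRGPRX1 directly and can evoke itch without appreciable histamine release, on a timescale that suits our six minutes. We still have to ask whether its small vascular response survives our delivery method. Solutions for coating spicules are typically in the milligram per millilitre range, because very little reaches the skin. Injecting 50 µL at that strength would deliver vastly more peptide among dermal mast cells, where it risks activating MRGPRX2 and producing the very flare we are avoiding.

We therefore want a much weaker solution that still comfortably activates MRGPRX1, which typically responds below micromolar levels in cells. Tens of micromolar should leave room for dilution and breakdown in the skin. I am fairly confident of the agent, but less so of the dose.

Section 4 should specify BAM8-22 at about 20 µM, roughly 0.04 mg/mL or 2 µg per injection. Before fixing it, we should pilot that dose against vehicle in a few volunteers, confirming clear itch and a vasodilated area within about 1 cm² at both scans.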